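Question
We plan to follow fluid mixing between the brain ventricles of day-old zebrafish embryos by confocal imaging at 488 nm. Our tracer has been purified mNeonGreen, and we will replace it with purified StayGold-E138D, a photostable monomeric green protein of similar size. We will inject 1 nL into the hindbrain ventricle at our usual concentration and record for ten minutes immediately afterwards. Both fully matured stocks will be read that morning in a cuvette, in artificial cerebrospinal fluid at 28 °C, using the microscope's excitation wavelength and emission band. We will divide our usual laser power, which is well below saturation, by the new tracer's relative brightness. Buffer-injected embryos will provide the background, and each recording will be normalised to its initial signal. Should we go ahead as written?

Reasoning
The recorded quantity is background-subtracted fluorescence at a given place and time, divided by the initial signal. It depends on local tracer concentration, brightness per molecule, laser power and collection efficiency. Any factor that stays constant cancels on normalisation, so the substitution matters chiefly if it changes transport or makes brightness vary during the ten minutes.

A mismatch between nominal brightness and brightness at 488 nm would be an obvious concern, because the two proteins have different spectra. The cuvette reading already uses the actual excitation wavelength and emission band, at the working temperature and in a suitable fluid. Below saturation, emission scales with power, so dividing power by relative brightness is the correct adjustment. A modest calibration error, such as self-absorption in the cuvette, would alter the signal level without changing the normalised curve.

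Continued maturation could make the signal rise and imitate the arrival of tracer, but both stocks are fully mature. Expression and folding in the embryo are irrelevant to injected, purified protein. Real ventricular fluid may differ somewhat from the artificial version, although nothing stated suggests a gradient in pH or salt large enough to distort the signal. Autofluorescence is covered by the buffer-injected embryos.

Transport could change if the replacement formed dimers, as the original StayGold is known to do. This variant is monomeric and similar in size to mNeonGreen, so it should diffuse similarly. A difference in sticking to the ventricle lining is conceivable, but there is no particular reason to expect it. The injection disturbs the fluid, yet the same volume disturbs it equally with either tracer.

Bleaching is the remaining way for signal to fall while concentration stays the same. The new protein is photostable, and the two are close enough in general brightness that the adjustment should not demand a damaging rise in power. The change is therefore likely to reduce this error.

None of these possibilities justifies an added step. With good confidence, the experiment should go ahead as written.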